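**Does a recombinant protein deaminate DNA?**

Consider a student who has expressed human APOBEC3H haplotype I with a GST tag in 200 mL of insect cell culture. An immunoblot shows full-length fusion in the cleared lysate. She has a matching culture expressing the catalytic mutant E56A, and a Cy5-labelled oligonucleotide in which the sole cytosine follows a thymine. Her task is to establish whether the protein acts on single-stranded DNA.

Most affinity purifications end with elution, but here that step should be omitted. This fusion can lose all measurable activity when released from glutathione resin, so an inactive eluate does not demonstrate an inactive enzyme. Immobilisation may stabilise the protein, although the mechanism is unknown. The washed beads themselves serve as the enzyme preparation, and they must be used promptly because their activity declines even at 4°C.

**Setting up.** The loaded resin is washed in cold PBS with 250 mM NaCl, initially containing 1% Triton X-100 and afterwards free of detergent. It is made into a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT. A typical starting reaction combines 18 µL of slurry, remixed before each wide-bore transfer, with 2 µL of 1 µM oligonucleotide. The beads are held in suspension at 37°C for two hours and then pelleted.

**Reading the result.** The supernatant is treated with uracil DNA glycosylase to excise uracil, and then with alkali to break the abasic site. After denaturing electrophoresis, background-corrected intensities give:

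fraction deaminated = product/(product + remaining substrate)

Neither E56A beads nor a reaction lacking glycosylase should yield product. A uracil-containing oligonucleotide exposed to beads confirms that DNA is recovered and cleaved. A faint signal may improve with additional or fresher beads. RNase A is worth testing in parallel because RNA can inhibit APOBEC3H, though it cannot be assumed to revive an eluate.

**Scope.** The assay establishes activity and rough substrate preferences, but is a poor source of kinetic constants. The loss on elution has not been quantified and concerns a single construct. It can be checked by assaying equal amounts of bound and released protein from one preparation. Where soluble enzyme is essential, Strep-tagged haplotype I from human cells can remain active after desthiobiotin elution.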